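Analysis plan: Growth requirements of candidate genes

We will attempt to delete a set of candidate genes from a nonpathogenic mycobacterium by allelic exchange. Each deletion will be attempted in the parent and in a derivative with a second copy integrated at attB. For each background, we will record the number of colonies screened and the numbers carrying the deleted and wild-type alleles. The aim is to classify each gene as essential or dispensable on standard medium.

The usual analysis calls a gene essential when deletions appear only in the merodiploid, but this treats failure to isolate a mutant as proof that it cannot grow. In Mycobacterium smegmatis, a pdtaS deletion made in a merodiploid remains viable after the second copy is removed. How common this is has not been established, so we will test each gene with that recovery pattern.

Genes that readily give verified deletions in the parent will be classed as dispensable. For those deleted only in the merodiploid, we will report the counts as evidence that the construct can replace the locus, and proceed as follows.

1. We will confirm that the native allele is deleted and that attB holds the sole intact copy.
2. We will transform the strain separately with equal amounts of an empty attB vector and its gene-carrying counterpart. Their marker will differ from that of the resident vector.
3. Plates will select for the incoming marker only and will be held long enough for slow growers to appear.
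4. A colony will count as a swap only if it has lost the resident marker. Candidate nulls must also lack any intact copy by PCR and Southern blot.
5. The primary measure for each vector will be verified swaps per microgram. Where we screen a sample, we will multiply total transformants by the fraction verified and divide by the micrograms of DNA used.

Classification will rest on the comparison between vectors. If neither yields swaps, we will withhold a call and troubleshoot or use regulated depletion. Very rare nulls will be sequenced for suppressors before any call. Swaps with the gene-carrying vector alone will be reported as support for essentiality. Similar yields will place the gene in the dispensable class for this medium, and its null will go forward to growth measurement and complementation of any phenotype.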